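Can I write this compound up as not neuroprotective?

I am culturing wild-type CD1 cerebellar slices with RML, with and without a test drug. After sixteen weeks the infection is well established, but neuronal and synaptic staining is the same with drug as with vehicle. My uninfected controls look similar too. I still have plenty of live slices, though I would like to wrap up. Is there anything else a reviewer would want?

Calling it negative would blame the drug for failing to prevent damage you cannot yet detect. These slices roughly keep pace with infected mice, so prions level off around eleven weeks while neuronal loss takes about twenty. Keep dosing, since healthy cultures can last 24 weeks. Harvest on days 140 and 168, making the latter your main comparison. Judge protection only if infected vehicle slices have less Rbfox3 and Syn1 area than same-age uninfected controls. Otherwise, report it as inconclusive. That check matters because the timing is thinly documented.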